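Pigment screens are meant to sort isolates of the skin yeast Malassezia by their ability to convert tryptophan into coloured compounds. On plain Tween 80 agar, however, a competent isolate can score poorly, possibly because no sulfur is added. Any assay of productive capacity risks measuring the recipe when one accessory ingredient is scarce.

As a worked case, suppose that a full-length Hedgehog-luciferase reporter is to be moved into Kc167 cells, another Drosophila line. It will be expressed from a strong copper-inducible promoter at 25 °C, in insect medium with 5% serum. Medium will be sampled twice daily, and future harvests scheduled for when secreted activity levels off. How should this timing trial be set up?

A low plateau, like a pale colony, might reflect what the cells were given. Hedgehog needs cholesterol for its maturing self-cleavage, and no insect line makes its own. If that supply dwindles, secretion could slow early, fixing every later harvest at a needlessly poor yield.

In the S2 line, complete medium can leave overexpressed Hedgehog incompletely processed, and added cholesterol increases its cleavage and secretion without increasing release of truncated HhN. For Kc167 this remains a suspicion. Run the time course with water-dispersible cholesterol at 0, 0.5×, 1× and 2×, supplied before and throughout induction, and blot the lysates. A shortage should show as cleavage and secretion rising together, with no rise for an HhN control. Set the harvest time using the lowest well-tolerated dose beyond which cleavage stops improving.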